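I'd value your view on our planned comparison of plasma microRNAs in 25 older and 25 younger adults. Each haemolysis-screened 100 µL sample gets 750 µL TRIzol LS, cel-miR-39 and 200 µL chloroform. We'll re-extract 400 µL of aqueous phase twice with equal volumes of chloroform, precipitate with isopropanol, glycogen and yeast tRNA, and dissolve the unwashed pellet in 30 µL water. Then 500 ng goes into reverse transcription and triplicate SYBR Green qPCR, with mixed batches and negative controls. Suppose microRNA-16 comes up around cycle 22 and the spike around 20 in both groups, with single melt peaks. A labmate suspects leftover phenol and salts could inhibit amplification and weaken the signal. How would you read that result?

TRIzol LS denatures proteins with phenol and guanidinium, and adding chloroform pulls most of the phenol into the organic phase while the RNA stays in the aqueous one. Your two further chloroform extractions should strip out nearly all the remaining phenol. Isopropanol then brings down the RNA with the carriers, leaving most of the salt in the supernatant. Without a wash, some salt will stay with the pellet, though it gets diluted on resuspension, in reverse transcription and again in the PCR.

So could enough remain to mislead you? Severe inhibition would give late or failed amplification, and cycles of 20 and 22 are strong signals, with microRNA-16 in an ordinary range for plasma. Those numbers can't exclude a modest delay, but to distort the comparison it would need to differ by age group. The samples get identical handling in mixed batches, and cel-miR-39, which goes through the same extraction and enzymes, comes up at the same cycle in both. Your 500 ng will be mostly yeast tRNA, so the spike is also the right reference for how much plasma extract went in.

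I'd read this as a working assay showing similar microRNA-16 levels in older and younger adults, assuming the negative controls are clean. The target sits about two cycles behind the spike in each group, giving a fold change near one, and the single melt peaks support specific products. Report that with its confidence interval and keep the extraction as planned.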